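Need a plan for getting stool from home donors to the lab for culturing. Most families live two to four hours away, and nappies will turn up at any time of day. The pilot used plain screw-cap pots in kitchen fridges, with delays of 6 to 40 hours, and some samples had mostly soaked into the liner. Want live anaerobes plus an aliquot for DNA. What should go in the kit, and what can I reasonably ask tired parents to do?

Give parents a pot and an anaerobic pouch, keep samples chilled, and aim to culture within 24 hours. Each kit needs gloves, non-absorbent nappy liners, a scoop pot, an airtight pouch with an anaerobic sachet and indicator, a DNA stabiliser tube such as OMNIgene GUT, ice packs, insulated UN3373 packaging and a picture card.

Ask for five minutes' work:

1. Freeze the ice packs in advance, and line nappies until you catch a stool.
2. Scoop up to a teaspoonful into the pot. If there's spare, add some to the DNA tube.
3. Put the pot upright in the pouch with its lid slightly loose, add the opened sachet and seal immediately. For transport, it must stay upright inside a leakproof outer container.
4. Refrigerate it, note the time and text you. Night samples can wait for a morning courier.

If the stool has soaked in, have them seal the whole liner in the pouch. You can elute it in reduced PBS with 0.05% cysteine, which suits isolation but not counts per gram.

On arrival, check the indicator, plate anaerobically and freeze spare slurry in 15% glycerol at −80°C. Flag late samples but still culture them, since bifidobacteria often survive. Include a spare kit, and try the routine with three families first.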